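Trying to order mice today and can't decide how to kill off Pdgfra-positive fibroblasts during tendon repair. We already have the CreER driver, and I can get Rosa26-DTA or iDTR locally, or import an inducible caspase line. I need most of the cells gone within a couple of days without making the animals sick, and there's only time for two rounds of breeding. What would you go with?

I would order homozygous Rosa26-iDTR and give diphtheria toxin locally. One cross gives you CreER-positive experimental mice and Cre-negative controls, and killing usually takes one to three days. The catch is that Pdgfra cells are present in gut, lung, fat and brain, so systemic ablation can make mice ill with any of these systems.

Give tamoxifen at 75 to 100 mg/kg daily for five days, then wait one to two weeks before injury. This switches on the receptor without killing anything and limits tamoxifen's effects on repair. As a starting pilot, try 1, 5 and 20 ng of toxin in 5 to 10 µl beside the tendon on two consecutive days, with about three mice per dose. Local toxin can still spread, so weigh daily and examine the opposite tendon. Count PDGFRα-positive cells 48 hours after the last dose and again at a week, since survivors repopulate. Give Cre-negative controls both tamoxifen and toxin.

Rosa26-DTA also needs only one cross, but systemic tamoxifen kills cells wherever the driver is active, and loss is spread over the dosing period. With local 4-hydroxytamoxifen it is my fallback if toxin is poorly tolerated, though depletion may be partial. Inducible caspase acts quickly and suits repeated dosing, but import, quarantine and validation would probably use up your time.

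Before ordering, check that the stock is the Cre-dependent DTR line and is homozygous. Keep the driver heterozygous, particularly if it is a knock-in that disrupts Pdgfra. Set up enough pairs to use the first litters for the pilot and the second round for the experiment.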